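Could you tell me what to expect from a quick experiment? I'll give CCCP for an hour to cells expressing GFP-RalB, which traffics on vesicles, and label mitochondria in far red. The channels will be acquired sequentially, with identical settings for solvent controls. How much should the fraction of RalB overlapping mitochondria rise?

Bleed-through is the usual fear, but sequential acquisition of such distant colours takes care of it.

I'd look instead at your use of superposition to stand for arrival. A proxy goes silent whenever the event can happen without it. Cell death, for example, fails to report DNA cutting near a dispensable chromosome end in fission yeast, because the cells rebuild the end and survive.

RalB can arrive without superposition, since after CCCP it tends to form puncta alongside mitochondria. Your fraction may rise little or not at all, hiding real relocalization.

Run line scans through mitochondria in both groups. If green peaks flank the far-red ones, measure puncta-to-mitochondrion distances throughout, and compare them with random placements in the same region to allow for crowding. Don't try rescuing the overlap analysis with a local background ring, because RalB in that ring can reverse the sign.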